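Deleting a residue from a binding motif is meant to reveal how much it contributes to affinity. At a terminal 14-3-3 site, however, the partner binds only after a kinase adds a phosphate, and removing the final residue slows that kinase. A cell assay rolls both defects into one exaggerated answer.

Yeast geneticists use an integrase frameshift to ask how much a retrotransposon's DNA recombines when it cannot integrate. But the protein also assists recombination without catalysis, so removing it sets the baseline too low. In each case, a supposed single subtraction is really a double one.

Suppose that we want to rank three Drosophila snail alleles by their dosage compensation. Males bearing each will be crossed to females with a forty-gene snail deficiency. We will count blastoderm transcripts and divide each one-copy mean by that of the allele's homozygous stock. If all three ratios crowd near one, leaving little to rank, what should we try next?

Ask whether we have subtracted only one thing. The embryo's snail copy is our binding contact, our integration step. The other deleted genes are the unintended loss, and they are missing in the mother too, where they probably influence oogenesis. We know that deficiency mothers can drive zygotic snail expression upward, though we don't know the factor responsible. Alleles that compensate partly could all look fully competent.

The yeast geneticist escapes with a smaller mutation. We can simply switch parents. For every allele, cross deficiency males to females from the homozygous stock, so that one-copy and two-copy embryos share a maternal genotype. Repeat the original direction beside it, and bootstrap the difference. The alleles may still prove alike, but rank them on the paternal-deficiency ratio R, with 2R − 1 as the share of lost expression regained.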